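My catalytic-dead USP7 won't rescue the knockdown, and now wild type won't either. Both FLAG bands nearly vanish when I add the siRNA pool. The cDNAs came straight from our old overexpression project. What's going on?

Your siRNA pool is almost certainly knocking down the rescue constructs too. cDNAs made for overexpression usually retain the native coding sequence, and losing both FLAG bands fits that. Until wild type rescues, the mutant's failure tells you nothing about catalysis.

Get the target sequences from the supplier and align them against both plasmids. If wild type rescued before, check whether you were using a different siRNA or more plasmid then. You have three good fixes:

- The quickest is an siRNA against the USP7 3' UTR, provided your constructs lack that region. Test two or three individually at 10 to 20 nM, including any suitable member of your pool.
- If those knock down poorly, choose your best single coding-region siRNA and put four to six silent changes into its site in both constructs, including the bases that pair with the seed. Keeping the whole pool means recoding every site, which is easiest with synthetic fragments.
- If knockdown remains troublesome, add back into a knockout or degron line. USP7 loss activates p53, so knockouts can be difficult in cells with functional p53.

For the next run, test empty vector, wild type and mutant with both control and USP7 siRNA. Harvest at 48 to 72 hours and blot for FLAG, total USP7 and a loading control. FLAG should now hold steady, while the empty-vector lanes confirm endogenous knockdown. MDM2, p53 and p21 are useful functional readouts if that pathway is intact.

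Aim for matched expression near endogenous levels, because excess USP7 can stabilize both MDM2 and p53, and the dead enzyme can act as a dominant negative. Your old vectors probably have strong promoters, so titrate the DNA down, or use stable doxycycline-inducible pools if transfection is patchy.

If resistant wild type is expressed in most cells and still fails to rescue, suspect an off-target phenotype and check whether two independent siRNAs reproduce it.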